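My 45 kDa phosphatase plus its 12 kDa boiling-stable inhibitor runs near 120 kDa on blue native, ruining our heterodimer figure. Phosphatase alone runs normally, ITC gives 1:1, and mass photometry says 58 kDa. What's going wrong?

Most likely your heterodimer is fine and the gel is misreporting its size. ITC and mass photometry both fit the expected 57 kDa complex. Small boiling-stable inhibitors are usually intrinsically disordered, and blue native mobility depends on shape, charge and Coomassie binding. A partly extended inhibitor that binds little dye can slow the complex considerably, even though the phosphatase alone runs normally. This doesn't hold for every complex or gel system, so check yours.

The main alternative worth testing is a 2:2 complex at high concentration. That would be 114 kDa, would still give 1:1 by ITC, and could dissociate at the nanomolar concentrations used for mass photometry.

- For a quick check, run dilution series of the complex and of each protein alone, using silver stain or a western for the low end. A band that stays put favors anomalous migration, while a faster species appearing on dilution suggests self-association. The free inhibitor may stain poorly or form its own oligomer ladder, so confirm that the 120 kDa band contains both proteins and appears only when they're mixed.
- To settle it, run SEC-MALS at or above your gel loading concentration, or use analytical ultracentrifugation. Ordinary SEC would be fooled by an extended shape too.

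If that gives about 57 kDa, lead the figure with mass photometry and ITC, and keep the gel as evidence of binding. Label the markers as apparent masses and note in the legend that the complex migrates anomalously, probably because of the inhibitor's disorder.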